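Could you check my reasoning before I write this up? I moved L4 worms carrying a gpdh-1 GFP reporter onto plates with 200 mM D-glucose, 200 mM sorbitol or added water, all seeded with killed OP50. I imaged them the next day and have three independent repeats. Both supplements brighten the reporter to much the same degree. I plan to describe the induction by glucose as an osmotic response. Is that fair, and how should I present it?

Yes, that is a fair reading. A match between glucose and its control misleads when the control shares more with glucose than its osmotic load. That is the risk with L-glucose, which has the same chemical reactivity as D-glucose and can reproduce a glucose response by itself. Your comparison is with equimolar sorbitol, a nonreducing sugar alcohol, so that concern does not apply. Your bacteria are also dead, which deals with bacterial metabolism of either supplement.

Go ahead with the ordinary analysis:

1. Average the fluorescence for each plate, keeping track of which repeat it came from.
2. Estimate glucose minus water and sorbitol minus water, each with a confidence interval.
3. Estimate glucose minus sorbitol directly. Its interval tells readers how large an additional glucose effect your data could still allow.
4. Plot the three conditions together, with the repeats visible.

If that last interval is narrow and close to zero, write that added osmolarity is the likely cause of the induction. Keep the claim to this reporter and dose. You need no further plates to make it.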